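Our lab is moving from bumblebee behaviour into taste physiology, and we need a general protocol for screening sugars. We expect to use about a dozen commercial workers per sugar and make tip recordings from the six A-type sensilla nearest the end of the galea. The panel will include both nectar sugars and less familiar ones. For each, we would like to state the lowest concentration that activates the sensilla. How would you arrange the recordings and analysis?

Build the screen around sensilla 1–3. On the worker galea, sensilla 4–6 fire more to plain water, and practical experience is that spike sorting does not separate this activity from that of the main sugar neuron. Pooling all six puts extra background into the very counts in which you are looking for a small response.

It is tempting to keep everything and subtract a blank or fit a position effect. Both treat the background as constant across stimuli, but lactose, xylose and mannose shut it down above about 10 mM. With those sugars, you would be subtracting firing that is no longer there. Whether a stimulating sugar such as sucrose also reduces it remains unsettled.

Here is the plan I would follow.

1. **Fix the positions.** Identify sensilla 1–3 and use them in every bee, for every sugar. This costs half your recording sites. It is a workable approach, though it has not been compared with correcting pooled counts.
2. **Prepare the stimuli.** Make a series for each sugar that includes 10, 100 and 1,000 mM, ending at 500 mM where solubility requires it.
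3. **Include demineralised water.** Give it to every sensillum you record, because even the quieter ones are not necessarily silent.
4. **Standardise the contacts.** Hold each for 2 s and leave at least 3 min before the next.
5. **Count consistently.** Apply a 300–2500 Hz band-pass filter, locate the contact artefact, and count the spikes between 0.1 and 1.1 s after it.
6. **Model each sugar.** Use a mixed model with concentration as a factor, water as one of its levels, and bee as a random effect. Compare every concentration with water in post hoc tests.
7. **Report the result.** Give the threshold as the lowest concentration at which sensilla 1–3 fire significantly more than they do to water (p<0.05), and list sugars that never do so as showing no detectable activation over the tested range.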